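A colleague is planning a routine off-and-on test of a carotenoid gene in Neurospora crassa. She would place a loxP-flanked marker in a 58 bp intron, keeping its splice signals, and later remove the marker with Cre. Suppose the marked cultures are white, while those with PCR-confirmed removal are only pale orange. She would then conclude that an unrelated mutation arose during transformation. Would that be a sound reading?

That conclusion would be premature, because the excised allele is not wild type. It still carries a 34 bp loxP scar. In Fusarium, such a scar in a short intron can substantially impair a pigment gene despite an intact donor, branch point and acceptor, whereas one just upstream of the start codon allows much better recovery. Neurospora lies beyond that evidence, but she should treat her scar as a possible partial loss of function before hunting for other mutations. Her PCR establishes only that the marker has gone.

The most useful change is to move the cassette to about 7 bp before the start codon, leaving the intron alone. She should confirm integration and colour loss, purify the line, and then excise.

Since results differ between labs, she also needs to grow equal inocula of excisants, wild type and marked parent under the same light, comparing the onset and intensity of orange. I recommend building the upstream version, with largely restored colour as the working expectation, and using scarless replacement if it too stays pale.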